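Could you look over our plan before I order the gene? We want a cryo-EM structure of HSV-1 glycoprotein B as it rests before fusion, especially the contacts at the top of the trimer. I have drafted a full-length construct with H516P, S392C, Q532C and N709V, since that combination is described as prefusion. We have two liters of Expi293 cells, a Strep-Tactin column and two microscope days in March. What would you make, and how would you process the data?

Order the wild-type gene instead. The central helix is straight in closed prefusion gB, just as it is after fusion, so a proline there probably penalizes both states. Your draft would give the primed intermediate, with kinked, splayed helices and the very apex you want to see pulled open.

1. Express residues 31–904 behind a signal peptide and an N-terminal Strep tag. This retains the membrane-proximal region and the tethering helix near residues 90–105, which restrain the trimer naturally.
2. Extract gently in DDM/CHS at pH 8. Expect roughly four particles in five to be closed.
3. Subclassify the prefusion-like particles in 3D and count each state. Refine the class with straight, bundled helices and a sealed apex. Your own counts matter, because evidence for that proportion is limited, though they may miss aggregated postfusion trimers.
4. If you need uniformity, make S392C/A527C without any proline and compare its map with wild type. Avoid Q532C, which lies where the 392 loop moves on opening.

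Build your final model from wild type, since the disulfide distorts that loop.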